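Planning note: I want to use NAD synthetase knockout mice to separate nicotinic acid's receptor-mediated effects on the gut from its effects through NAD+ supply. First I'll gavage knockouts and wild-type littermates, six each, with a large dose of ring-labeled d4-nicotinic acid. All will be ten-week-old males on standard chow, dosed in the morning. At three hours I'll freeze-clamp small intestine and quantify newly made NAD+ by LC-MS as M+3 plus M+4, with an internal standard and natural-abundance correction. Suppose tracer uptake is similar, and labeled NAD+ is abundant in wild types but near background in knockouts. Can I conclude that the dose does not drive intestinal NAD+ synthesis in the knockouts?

I expect this result from the pathway, since nicotinic acid needs NAD synthetase for its final amidation to NAD+. Similar uptake rules out failed delivery, and abundant wild-type labeling shows that the timing and assay work. Counting M+3 with M+4 covers deuterium loss during redox cycling, and six mice per group is enough for so stark a contrast. I can say that very little of the dose's ring is in knockout intestinal NAD+ at three hours.

To say that the dose drives no synthesis, though, I must also assume that any NAD+ made because of it carries its ring. Could the dose increase synthesis from unlabeled material? The knockouts retain salvage through NAMPT and NMNAT, and they have endogenous and dietary nicotinamide. A large nicotinic acid dose could change how much of that reaches the epithelium. For example, it might reduce bacterial deamidation of luminal nicotinamide, sparing a precursor the knockouts can use. Receptor signaling could also alter blood flow, NAD+ turnover or NAMPT activity. I don't know how large these effects are, but either route would produce M+0 NAD+ while M+3 and M+4 stayed at background, exactly as observed.

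The internal standard and natural-abundance correction cannot resolve that. Nor would simply reading M+0 in these samples, because every mouse receives the dose and the genotypes may differ at baseline. This gap matters for my larger aim, since I could attribute a gut response to receptor signaling alone when it actually depends on increased NAD+ supply.

I would therefore compare dosed and vehicle-treated mice of both genotypes, quantifying total NAD+ including M+0. Because an unchanged pool can conceal faster synthesis balanced by consumption, I would also give both arms a small pulse of distinguishably labeled nicotinamide and measure its incorporation relative to tissue precursor enrichment.

As it stands, I cannot conclude that the dose does not drive intestinal NAD+ synthesis. The result supports a block of direct incorporation, but stimulated salvage remains a real risk to the separation I want.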